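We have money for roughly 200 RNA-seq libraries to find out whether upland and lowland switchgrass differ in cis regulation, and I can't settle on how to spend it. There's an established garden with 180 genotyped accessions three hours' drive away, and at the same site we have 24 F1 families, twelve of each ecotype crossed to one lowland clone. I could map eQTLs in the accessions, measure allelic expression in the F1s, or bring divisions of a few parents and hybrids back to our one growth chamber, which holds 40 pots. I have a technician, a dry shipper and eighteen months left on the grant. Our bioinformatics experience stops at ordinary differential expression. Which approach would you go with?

I'd measure allelic expression in the F1s in the garden. Both alleles share the same cells, so their ratio isolates cis effects, though it cancels only the field noise that scales both alleles equally. Your upland by lowland families give the ecotype contrast, while the lowland by lowland families show how much cis variation exists within an ecotype.

Sample seven plants from each of the 24 families, making 168 libraries. Spend about 12 more on a pilot and keep 20 for failures. Ask for stranded poly(A) libraries with 30 million 150-base read pairs each. Take the youngest fully expanded leaf at a matched stage, within two hours on one or two clear mornings, straight into the dry shipper. Have each collector alternate upland and lowland families, otherwise in random order, recording day, time, collector and position. Alleles can respond differently to light, temperature or the clock even within that window, so collecting one set first could create false ecotype differences. Collect duplicates this growing season, because you may not have time to use the next.

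Reserve money to sequence the 25 parents at 20 to 30x, dropping to five or six plants per family if necessary. Switchgrass parents are heterozygous, so the simplest informative sites are those where the two are homozygous for different alleles. Check parentage and ploidy too, since uplands can be octoploid, and keep only uniquely mapping reads to limit confusion between subgenomes.

The analysis is a manageable step up from differential expression. Use STAR with WASP filtering, which matters because the AP13 reference is lowland, then ASEReadCounter and a beta-binomial model that includes block, day, collector and a smooth curve for collection time. Treat families as the replicates, and look for genes whose ratio against the shared parent's allele differs consistently between the two sets of twelve. Build the pipeline on the pilot, ideally with a few days of a bioinformatician's help, and leave nine months for analysis and writing.

Mapping eQTLs would be better for locating variants across the species, but 180 accessions give modest power and ecotype is confounded with population structure. The chamber is worthwhile if you need a controlled stress, or parents beside hybrids to estimate trans effects, but it holds too few genotypes to generalise about ecotypes.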